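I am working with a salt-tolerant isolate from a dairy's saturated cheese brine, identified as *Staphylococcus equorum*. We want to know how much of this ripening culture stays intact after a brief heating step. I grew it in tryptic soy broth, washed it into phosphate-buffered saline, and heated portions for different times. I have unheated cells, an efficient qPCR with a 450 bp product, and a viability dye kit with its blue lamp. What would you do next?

Use ordinary propidium monoazide (PMA) qPCR. Special preparation is needed for cells such as *Halobacterium*, which live in roughly 4 M salt that weakens the dye and have a protein S-layer that appears to impede it. They need 2 M NaCl supported by 15% sucrose, EDTA spheroplasting and a long amplicon. Your isolate came from brine, but it is a conventionally walled bacterium now suspended in about 0.15 M salt. That preparation has nothing to fix here.

1. Set aside unheated cells as a live control. Heat-kill another portion, and confirm by plating that it no longer grows.
2. Adjust samples and controls to the same modest density in your saline, since cloudy suspensions shade the dye.
3. Divide each between two clear tubes. Add PMA to one at the kit's recommended concentration, commonly 25 to 50 µM, and the same volume of solvent to the other.
4. Leave both in the dark for 10 minutes, mixing occasionally, so that dye can enter damaged cells.
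5. Illuminate both as the lamp's maker directs, typically for 15 minutes, and keep them cool.
6. Pellet the cells and extract DNA identically from all tubes, using a procedure suited to Gram-positive bacteria.
7. Run your 450 bp assay in replicate with a no-template control. For each pair, calculate ΔCt = Ct(with PMA) − Ct(without PMA).
8. Check that the live control is near zero and the killed control shifts strongly. The latter sets your background, with 10 cycles corresponding to about 0.1%. Adjust dye or light if the separation is poor.
9. Estimate the intact fraction as 2^−(ΔCt − live ΔCt), and verify the scale with known mixtures of live and killed cells.

Losing half the cells moves Ct by just one cycle, so give ranges for small losses. Plate some heated samples as well, because cells that die without becoming leaky will still be counted as intact.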